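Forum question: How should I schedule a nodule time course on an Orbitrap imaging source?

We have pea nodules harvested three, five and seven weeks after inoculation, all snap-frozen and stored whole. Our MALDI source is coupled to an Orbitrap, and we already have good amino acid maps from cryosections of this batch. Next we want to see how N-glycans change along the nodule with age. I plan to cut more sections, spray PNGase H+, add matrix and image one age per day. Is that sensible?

Best answer: Your tissue would reach the enzyme without ever being fixed. That suits amino acids, but fresh-frozen nodule sections can yield no annotatable N-glycans. Glycoproteins probably wash away or stay inaccessible, and changing the analyzer cures neither problem. Use formalin fixation and paraffin embedding, for which your intact frozen nodules are still suitable.

1. Fix them for 24 hours in 10% formalin and rinse for 30 minutes in cold running water.
2. Give them an hour each in 70% and 80% ethanol.
3. Use two baths each, of 60 then 90 minutes, of 95% ethanol, absolute ethanol, xylene and 60°C paraffin. Embed them.
4. Mount 7 µm sections of all three ages on one indium tin oxide slide, so that age is not confounded with day.
5. Bake for an hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer near pH 3.
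7. Move the slide straight to a desiccator. Skip the water exchange found in PNGase F protocols, because PNGase H+ prefers about pH 2.6.
8. Spray the enzyme at about 100 U/mL (25 µL/min, 15 passes) and incubate in a humid chamber at 37°C for two hours.
9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Acquire in positive mode with 50 µm pixels for zones, or 15 µm for cell types if your source allows.

The evidence against frozen sections is thin and other labs report mixed results, so try one pea section first. Match sodium adducts within 3 ppm, discarding sialylated matches, plain hexose oligomers and off-tissue signals. You want xylosylated and core-fucosylated glycans on the tissue and no signal in cracks. If almost nothing appears, examine fixation, retrieval and acidity before retuning the source.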